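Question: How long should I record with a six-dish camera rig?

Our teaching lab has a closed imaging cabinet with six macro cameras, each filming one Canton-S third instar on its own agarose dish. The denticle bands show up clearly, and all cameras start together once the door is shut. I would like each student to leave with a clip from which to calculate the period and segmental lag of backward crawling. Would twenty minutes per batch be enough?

Best answer: Two minutes can do if you first fit each larva with a dental floss tie. Extra footage helps little, since an undisturbed larva hardly ever backs up and usually quits after a wave or two. Prodding before you shut the door has only a momentary effect, and glued-on irritants may slide off the wet cuticle.

1. Separate one filament from multistrand floss and make an overhand loop.
2. Rinse and blot the larva, then work the loop onto its thorax under a dissecting scope.
3. Draw it snug enough to dent the body, trim the tails, and leave it in place. The continuing squeeze provokes 3–10 backward waves at a time.
4. Give it 30 seconds to settle, then film at 30 frames per second.

Have students analyze only straight stretches of three waves or longer. Abdominal phase lags should be close to those an isolated nervous system generates, but thoracic motion and natural reversal rates cannot be measured this way.

Rehearse before class, as these handling details are only starting suggestions. If peristalsis ceases, tie a new larva more loosely.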